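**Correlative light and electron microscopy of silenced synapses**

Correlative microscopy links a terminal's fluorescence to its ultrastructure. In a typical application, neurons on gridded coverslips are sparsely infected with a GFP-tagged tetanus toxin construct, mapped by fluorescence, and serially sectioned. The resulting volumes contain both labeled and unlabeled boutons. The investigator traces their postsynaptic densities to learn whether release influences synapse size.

Take control boutons from sister cultures infected equally sparsely, on the same day, with a reporter-only virus, and reconstruct only GFP-positive boutons in both groups. Unlabeled boutons in the toxin volume are unreliable controls because the enzyme can cleave VAMP2 where GFP is undetectable. Including them shrinks the difference, whatever the fluorescence cutoff. Replicate across coverslips and compare network activity, which may differ between cultures. Evidence for such hidden silencing is limited, so assess it by staining parallel toxin and toxin-free coverslips for bassoon and uncleaved VAMP2.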